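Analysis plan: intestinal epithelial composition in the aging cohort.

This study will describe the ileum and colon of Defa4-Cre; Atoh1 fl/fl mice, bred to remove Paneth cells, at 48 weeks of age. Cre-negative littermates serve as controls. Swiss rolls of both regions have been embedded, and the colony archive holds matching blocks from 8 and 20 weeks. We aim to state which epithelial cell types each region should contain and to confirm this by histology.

Scope. Predicting from the driver alone would limit the loss to Paneth cells and could miss entire lineages. The cross serves as a Paneth ablation model at about 6–10 weeks, but older animals show broad secretory loss in the small intestine. We therefore distinguish the nominal target, Paneth cells, from the lineages requiring Atoh1, which also include goblet and enteroendocrine cells. The larger set defines the possible loss wherever the driver is active.

Predictions. At 48 weeks, mutant ileum should consist mainly of enterocytes, with Paneth, goblet and enteroendocrine cells depleted or absent. The colon should retain colonocytes, goblet, enteroendocrine and tuft cells, and lack Paneth cells as it normally does. Ileal tuft cells will be assessed separately because they can develop without Atoh1.

Measurements. We will stain both regions for lysozyme, MUC2, chromogranin A and DCLK1. Each animal's colon will be the positive control for the last three, and control ileum will verify lysozyme. A blinded reader will count positive cells per ileal crypt-villus unit and calculate one mean per mouse.

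Comparison. For each marker and age, we will divide the mutant mean by the age-matched control mean and report a confidence interval. Ratios at 8, 20 and 48 weeks will bracket any transition.

Interpretation. Phenotypes will be attributed to the cells actually missing. Older mice with broad loss can separate small intestinal from colonic secretory functions. Paneth-specific claims will require validated young mice and corroboration by an independent approach, such as Cre-activated cell ablation, which should leave no surviving mutant clones.

Limits. The supporting evidence is sparse, qualitative and drawn from mice overexpressing TNF, so our counts must establish timing and completeness in this colony. Accumulation of crypts with recombined stem cells is a possible but untested explanation. We will not extrapolate to other drivers, other genes or brief inducible deletions.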